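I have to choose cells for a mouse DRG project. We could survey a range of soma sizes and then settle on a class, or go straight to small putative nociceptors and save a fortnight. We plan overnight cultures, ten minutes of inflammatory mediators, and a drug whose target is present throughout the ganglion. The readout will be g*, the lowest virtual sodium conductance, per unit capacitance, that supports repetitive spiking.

The shortcut selects cells for their relevance to pain, without asking how much their measurement can change. A value that is almost at its destination before treatment yields little signal, however important its owner, and partial prevention of that signal is smaller still.

In the DRG preparation for which this assay was developed, small neurons sit near their tipping point and lose only 10–30% of g*, whereas medium–large ones lose about 45–65%. I suspect the same ordering in our cultures. If so, going straight to small cells could make a useful drug look inert. The evidence is thin, though, and size boundaries vary with species, so I can't simply borrow a 30 µm cutoff.

I'll take the survey. With vehicle only, I'll record diameter and paired g* values, plus some mediator-free recordings for drift. Each value will come from −65 mV at that condition's own rheobase, with more than three spikes in two seconds counting as repetitive. I'll plot absolute fall against diameter, retaining cells that reach zero. If my suspicion holds, the larger transiently spiking cells should start higher and fall further, and the drug test will use them.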